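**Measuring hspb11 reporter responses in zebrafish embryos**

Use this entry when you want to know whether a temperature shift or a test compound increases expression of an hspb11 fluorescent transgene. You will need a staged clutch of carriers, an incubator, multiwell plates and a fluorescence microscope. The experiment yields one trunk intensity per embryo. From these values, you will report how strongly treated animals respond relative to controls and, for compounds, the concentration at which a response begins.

1. **Leave anesthetic out during induction.** This decides whether the assay works. The reporter apparently follows excess muscle activity, even when the stimulus is warmth. Routine sedation during a one-hour heat pulse is enough to produce a false negative.
2. **Prepare four sets of 20–30 embryos.** Run treatment and control in plain medium, and duplicate both in roughly 640 μM tricaine. The first pair measures the response, while the second tests whether it needs activity.
3. **Apply the stimulus with room to move.** Use 37 °C for one hour at 48 hours post-fertilization (hpf), or compound from 9 to 48 hpf. Watch for increased twitching, which shows that muscle is being excited. A muscle calcium indicator can confirm this.
4. **Immobilize at readout.** Allow 4–5 hours after heat for fluorescence to develop. Orient all embryos alike so that intensities are comparable. Muscle and notochord behave similarly and may share one region.
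5. **Calculate fold induction as treated mean divided by control mean.** Match the anesthetic condition to isolate the stimulus. An activity-dependent response exceeds one in plain medium and stays around one in tricaine. Strong chemical responses reach roughly threefold.
6. **Set a threshold for dose series.** Choose one beyond control scatter, such as 1.5-fold, and compare the concentration reaching it with lethal concentrations. Permit bell-shaped fits, because the signal can fall at high doses.
7. **Score birefringence separately.** Damage and induction can diverge: brief heat induces without visible injury, while long tricaine exposure dims birefringence without inducing.
8. **Interpret cautiously.** Compounds that impair movement without overexciting muscle can go undetected. For heat, support comes from a single line, anesthetic and regimen at 24 and 48 hpf, and Hsf1 may still contribute. Use another form of paralysis to test mechanism, and repeat step 2 before generalizing to stronger heat, later readouts, endogenous transcripts or other promoters, including hsp70.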